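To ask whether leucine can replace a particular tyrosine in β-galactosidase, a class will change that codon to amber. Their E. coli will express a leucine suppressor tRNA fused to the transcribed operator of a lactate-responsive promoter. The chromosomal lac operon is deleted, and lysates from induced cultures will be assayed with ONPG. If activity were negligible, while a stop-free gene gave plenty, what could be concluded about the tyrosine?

Model answer: Interference from the host's own enzyme is the usual concern, but the deletion excludes it.

The inference relies, however, on an RNA tool that is synthesised with a non-native beginning. Maturation that is dependable for ordinary precursors can fail for engineered ones, and a tool that never works gives the same blank as a true negative.

This operator, left on the suppressor's 5′ end, abolishes its function. Why RNase P does not prevent that is not understood. Translation would stop at the amber codon, and the class would call the tyrosine irreplaceable without ever having made the leucine variant.

Nothing follows about the residue until suppression is restored. The class should place a hammerhead ribozyme after the operator, joined without a spacer so that it cuts directly before the mature tRNA. Unlike a native leader, this is a demonstrated remedy. They should then verify suppression with an amber codon at a position that normally encodes leucine, and interpret the tyrosine mutant only once that control is active.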